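Dear colleague,

Large clumps can appear in yeast nuclei stained for RPA, a protein that coats trimmed DNA ends. Nobody knows what they are, but they form even in mutants that cannot trim, so whole-nucleus brightness should exaggerate trimming.

Similarly, freshly cleaned oocysts, the egg-like stage of the parasite Eimeria, can yield plenty of DNA of which little is the parasite's. Host and bacterial DNA probably survives cleaning. In both cases, one contributor gets credit for a mixed total.

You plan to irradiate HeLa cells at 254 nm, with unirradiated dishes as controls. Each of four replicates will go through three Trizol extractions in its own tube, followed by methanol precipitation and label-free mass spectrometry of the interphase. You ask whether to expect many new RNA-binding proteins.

Your interphase signal is another such total, and whatever your control fails to reproduce will be credited to binding. Crosslinked protein corresponds to the trimmed ends or parasite DNA, and free protein to the clumps or foreign DNA. What neither example could tell you is that more free protein reaches the interphase when crosslinked complexes are present. Your unirradiated tubes will therefore understate background. Expect many reproducibly enriched proteins, including some that bind no RNA.

Instead, label the populations by SILAC, irradiate one, and mix equal amounts before extraction, so that free protein from both is carried along equally. In that mixture, threefold enrichment means that half the recovered protein is bound. Save some material before protease digestion, and immunoblot equal aliquots with and without RNase. Call a candidate a binder only if RNase strengthens the band at its normal mass.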